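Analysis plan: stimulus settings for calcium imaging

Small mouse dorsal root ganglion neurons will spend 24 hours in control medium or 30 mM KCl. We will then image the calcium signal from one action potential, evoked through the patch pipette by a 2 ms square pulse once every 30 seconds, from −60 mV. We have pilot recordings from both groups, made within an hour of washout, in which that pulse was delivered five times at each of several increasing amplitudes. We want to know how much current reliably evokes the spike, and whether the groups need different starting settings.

The stimulus used for calibration must match the question. Square pulses can hide reduced excitability after prolonged depolarization, probably because their abrupt onset triggers a spike before sodium channels inactivate. That matters when the conclusion concerns gradual input, sustained firing or excitability in general, which call for slow ramps and long steps up to four times threshold current.

Here, the imaging experiment requires one spike from a 2 ms pulse, with 30 seconds for recovery. The pilot used that same stimulus, and nothing depends on firing during slow depolarization. We will therefore use an ordinary pulse threshold analysis.

1. We will apply the same seal, access resistance and baseline stability criteria to both groups, with treatment labels hidden, and tabulate resting potential and input resistance.
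2. We will inspect each sweep for an all-or-none action potential, distinguishing it from the stimulus artifact and passive response.
3. We will define each cell's threshold as the lowest amplitude that evokes a spike on all five presentations. Any healthy cell that never meets this criterion will be listed as exceeding the largest current tested.
4. We will plot thresholds by treatment and culture preparation, and estimate the group difference with a 95% confidence interval, accounting for cells that share a preparation.
5. We will use each group's median as its starting amplitude. If the medians differ by less than one tested increment, a common setting will serve.
6. During imaging, we will adjust from that setting to find each cell's own threshold, then add a 20% margin. We will confirm from the voltage trace that every analyzed trial contains exactly one spike.

The result will be reported as the current needed to evoke one action potential with a 2 ms pulse. The existing pilot protocol is sufficient for that purpose.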